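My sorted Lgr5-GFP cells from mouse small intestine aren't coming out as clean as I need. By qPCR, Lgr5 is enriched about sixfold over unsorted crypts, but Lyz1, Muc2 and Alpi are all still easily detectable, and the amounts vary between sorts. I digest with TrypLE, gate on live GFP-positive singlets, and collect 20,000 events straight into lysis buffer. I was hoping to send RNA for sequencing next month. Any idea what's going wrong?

Your GFP gate is most likely too broad. GFP persists in differentiating daughters, so collect only the brightest cells, using a GFP-negative mouse to identify autofluorescence.

Lyz1 also suggests attached Paneth cells, which can pass singlet gates. Check dissociation under a microscope, filter, add EDTA to the sort buffer, and gate on both forward and side scatter width. Exclude CD24-high, high side scatter cells, and sort slowly in purity mode. Wash twice beforehand to reduce free RNA.

Before sequencing, compare GFP-high and GFP-low fractions by qPCR, and sort some into buffer to inspect for pairs and reanalyze. Judge the markers by depletion relative to crypts, since these abundant transcripts rarely disappear. If the tighter gate costs too many cells, use a low-input library kit.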